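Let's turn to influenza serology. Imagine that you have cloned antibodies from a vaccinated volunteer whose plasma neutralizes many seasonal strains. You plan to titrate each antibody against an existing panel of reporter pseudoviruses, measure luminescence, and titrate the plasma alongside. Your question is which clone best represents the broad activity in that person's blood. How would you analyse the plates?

A rushed table of IC50s would give the same entry to an antibody that does nothing and to one that reliably blocks a third of infection. Both would be listed as inactive, and you might throw away your best lead.

We know this matters in HIV-1. The antibody CAP248-2B plateaus below 50% on many viruses in TZM-bl assays, yet scored at 20% inhibition it agrees with its donor's plasma. The reason for those plateaus is unknown. Whether an influenza antibody would show that agreement is something you have to test, so here is how.

First, pull up replicate curves for every plasma-sensitive virus that lacks an IC50. Lay an irrelevant antibody over them, at identical concentrations. This is the step that matters most, because the summary table has lost the shapes.

Second, read those shapes. If the curve matches the control, leave the virus as resistant. If it is still climbing, add more antibody, and stay with IC50 if it approaches complete inhibition. If it is flat but above the control, dilute further, since you may already be on the plateau. If it climbs and then settles between 20% and 50%, well clear of the control, you have found missed activity. That tells you nothing yet about what the plasma binds.

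Third, if you have those low plateaus, rescore the whole panel at absolute IC20. I mean the concentration that removes a fifth of the infection, regardless of where the curve tops out. Keep maximum inhibition, IC50 and IC80 in the table.

Fourth, challenge the cutoff, because you are now closer to noise. Distrust any call where the irrelevant antibody also reaches 20%. Run some weak neutralizers, and make sure they haven't suddenly become broad.

Fifth, mark the plasma-positive viruses. The HIV-1 rule is an ID50 beyond 1:100, which you should check against your own assay's background. Compare the two sets of positives, then calculate Spearman's correlation between IC20 and ID50. You want it strongly negative, with low concentrations accompanying high titres.

If both comparisons agree, keep the clone on your list and go on mapping the plasma for other specificities.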